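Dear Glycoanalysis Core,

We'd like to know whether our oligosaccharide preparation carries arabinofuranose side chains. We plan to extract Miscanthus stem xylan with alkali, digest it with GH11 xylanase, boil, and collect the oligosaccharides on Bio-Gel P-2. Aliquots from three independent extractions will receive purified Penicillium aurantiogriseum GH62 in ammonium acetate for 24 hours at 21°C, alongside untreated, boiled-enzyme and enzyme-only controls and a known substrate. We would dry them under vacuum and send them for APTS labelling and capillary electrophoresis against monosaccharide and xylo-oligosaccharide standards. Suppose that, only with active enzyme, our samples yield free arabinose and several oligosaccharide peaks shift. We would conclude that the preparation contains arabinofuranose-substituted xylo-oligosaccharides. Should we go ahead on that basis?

The first question is whether an arabinose side chain would survive long enough to meet your enzyme. Alkali strips acetyl and feruloyl esters from xylan but largely leaves the glycosidic bonds to arabinofuranose intact. Those bonds are sensitive to acid, yet brief boiling at ordinary digestion pH should do little harm. GH11 cuts at unsubstituted stretches, leaving decorated oligosaccharides, and Bio-Gel P-2 should separate these from existing free arabinose. Any later chemical release would also appear in your untreated and boiled-enzyme controls.

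GH62 enzymes remove arabinofuranose from singly substituted xylose residues. Doubly substituted residues or capped side chains may resist, and digestion at 21°C may be incomplete, but that would weaken a negative result or a quantitative claim rather than your positive one. Contaminating xylanase could shift peaks, although it would not explain free arabinose. Co-extracted arabinan could supply some arabinose, but GH11 would leave it mostly too large for your fraction. Both explanations together are much less plausible than arabinoxylan, especially with purified enzyme and a grass stem source. Your enzyme-only control covers sugar introduced with the protein.

During vacuum drying, the sugars stay behind while most of the ammonium acetate leaves. Residual ammonium could compete with APTS, but that would affect the matched controls too, and poor labelling would show with the known substrate. Released arabinose rearranges mainly into its pyranose form, so the evidence for the original furanose ring comes from the enzyme's specificity. Decorated oligosaccharides can also migrate near linear standards, but your argument rests on enzyme-dependent shifts together with arabinose release.

Please go ahead as planned. Given that result, I would be confident that the preparation contains arabinofuranose-substituted xylo-oligosaccharides, with little risk that an artefact explains both observations.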